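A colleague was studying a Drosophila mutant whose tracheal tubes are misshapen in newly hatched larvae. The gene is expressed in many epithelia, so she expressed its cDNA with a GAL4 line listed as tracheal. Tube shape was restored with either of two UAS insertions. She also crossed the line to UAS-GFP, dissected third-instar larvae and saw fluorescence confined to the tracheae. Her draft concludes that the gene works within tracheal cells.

The expression check was made days too late. These tubes form in the embryo, and a driver that is clean in larvae may be broader earlier. Both UAS insertions depend on that driver, so their agreement cannot exclude rescue from neighboring tissue. The same difficulty affects C. elegans, where the "excretory-specific" pgp-12 and glt-3 promoters also label other embryonic tissues, and T28H11.8 offers a cleaner alternative.

Whether her line has this problem is unknown. She should image whole reporter embryos throughout tracheal development. If other cells fluoresce, she should repeat the rescue with a driver verified at those stages, checking that it starts early enough.

Depleting the protein with a verified driver would test necessity. She should confirm that neighbors retain it and include driver-only and tag-only animals, since a degron can have effects without its driver. In worms, for example, endogenous ZIF-1 removes ZF1-tagged proteins from early somatic cells, so proteins needed then require the zif-1(gk117) background.

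For now, her draft should say that the rescue is consistent with tracheal action, although other embryonic tissues may contribute.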